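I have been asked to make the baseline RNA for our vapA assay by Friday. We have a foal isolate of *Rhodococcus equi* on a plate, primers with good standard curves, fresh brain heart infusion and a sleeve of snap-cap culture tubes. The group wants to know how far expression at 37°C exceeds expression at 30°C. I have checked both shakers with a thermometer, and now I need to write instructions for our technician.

Ordinarily I would specify temperature, pH and "sterile tubes," but that invites plastic, which can turn vapA on even at 30°C. My baseline could end up dozens of times too high, hiding most of the temperature response.

I will write "glass" beside every culture, including the starter and the 37°C set. If we want those snap-caps, several from each lot must first match glass at 30°C, with equal fill and shaking, since one good lot cannot vouch for another. The evidence is narrow, so that check will also show whether our isolate responds.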